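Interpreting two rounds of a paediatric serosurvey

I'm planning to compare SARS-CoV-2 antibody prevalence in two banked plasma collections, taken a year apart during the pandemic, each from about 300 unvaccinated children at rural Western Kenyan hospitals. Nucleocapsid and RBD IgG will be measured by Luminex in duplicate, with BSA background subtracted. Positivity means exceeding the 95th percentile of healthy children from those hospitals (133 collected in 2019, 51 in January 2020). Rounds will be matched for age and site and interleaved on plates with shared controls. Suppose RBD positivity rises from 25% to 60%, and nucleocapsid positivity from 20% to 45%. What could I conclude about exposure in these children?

Let's imagine we report rising exposure and turn out to be wrong, despite perfect plate controls. What could we have missed? Malaria is common here and can raise cross-reactive antibodies, particularly against nucleocapsid, which BSA subtraction won't remove. Our local pre-pandemic reference already includes much of that background, but those children were healthy, and our hospital samples might include more acute malaria.

How big would that effect need to be? Even if acute malaria became 30 percentage points more common in round two and made a third of those children falsely positive, we'd gain only about 10 points. We have 35 to explain on RBD, generally the more specific antigen, so cross-reactivity is an unlikely explanation for the rise.

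Next, we can ask whom we'd miss. Some infected children respond weakly, and antibodies wane, especially against nucleocapsid. That fits its lower positivity in these unvaccinated children, and it would make us undercount past infections without creating an upward trend.

So we can conclude that SARS-CoV-2 exposure rose substantially, with both antigens agreeing. RBD positivity rose 35 points (95% interval roughly 28 to 42) and nucleocapsid positivity 25 points (roughly 18 to 32). Allowing for the 5% false positives built into our cutoff, and assuming full sensitivity, we get about 21% rising to 58% for RBD, and 16% to 42% for nucleocapsid. Probably more than half of the children sampled at these hospitals had been infected by round two, and waning means the true proportion could be higher.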